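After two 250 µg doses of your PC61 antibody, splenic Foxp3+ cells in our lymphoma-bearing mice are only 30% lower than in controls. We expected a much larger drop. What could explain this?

A 30% drop is within the usual range for PC61, so the antibody may well be working normally. It typically removes only about 30 to 50% of Foxp3+ cells, sometimes more. It targets CD25, so Tregs with little or no CD25 survive, and its rat IgG1 isotype is a modest depleter in mice. Counting CD25+ cells can suggest near-complete loss, but overstates depletion because bound antibody blocks staining.

Timing is the next possibility. Depletion takes several days, and a growing lymphoma can drive Treg expansion that refills the compartment. If the lymphoma expresses CD25, it may also soak up antibody, so stain the line. Check absolute Foxp3+ CD4 counts per spleen as well, because tumor infiltration and splenomegaly distort percentages.

The quickest test is to stain spleen or blood about five to seven days after dosing for CD4, Foxp3 and CD25, using the noncompeting clone 7D4 and, in a separate tube, labeled PC61. Include isotype controls and a few treated tumor-free mice. If the survivors are mostly CD25 low by 7D4 and labeled PC61 cannot bind, the target is saturated and more antibody won't help. If labeled PC61 still stains brightly, exposure was inadequate. When that happens only in tumor-bearing mice, suspect an antibody sink. When it happens in both, check the injections, storage and concentration, then try another lot.

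For the next experiment, I'd give 250 to 500 µg intraperitoneally about four days before tumor inoculation, if your question allows it. Later dosing is more likely to hit activated CD25+ effector T cells as well. Measure Tregs in the tumor too, where depletion is often poorer than in spleen.

If you need more than 90% depletion, use Foxp3-DTR mice with diphtheria toxin, provided they match your tumor's background, and keep the course short to limit autoimmunity. In wild-type mice, a mouse IgG2a version of anti-CD25 gives better intratumoral depletion. If the lymphoma is CD25 positive, prefer the DTR mice or a CD25 knockout line, since even antibody given before inoculation can persist and may slow the tumor directly.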